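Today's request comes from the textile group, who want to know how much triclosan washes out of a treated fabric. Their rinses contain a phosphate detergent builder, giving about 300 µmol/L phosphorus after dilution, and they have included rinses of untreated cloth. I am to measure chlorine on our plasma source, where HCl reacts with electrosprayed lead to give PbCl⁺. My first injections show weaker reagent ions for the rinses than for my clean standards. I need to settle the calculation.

My instinct is to scale everything up by the missing reagent signal, but that assumes the missing ions have stopped working. Phosphorus turns them into PbH₂PO₄⁺, which probably retains much of their ability to ionize HCl. Lead's aqueous formation constants point to this preference for chloride, and I would not expect the same from barium. I should anticipate a chlorine loss only about a third the size of the reagent loss.

What I need, then, is the response itself. I will add equal triclosan to clean solvent and to several dilutions of untreated-cloth rinse, subtracting each unspiked background. The net PbCl⁺ signal in rinse divided by that in solvent gives S, and I will divide sample results by the matching S.

For intermediate levels I can fit S ≈ f + α(1 − f), with f the surviving reagent fraction and α the converted ions' apparent relative reactivity. That is only a rough model, and behavior in real rinses is uncertain, so I will also check spike recovery in the treated-fabric samples.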